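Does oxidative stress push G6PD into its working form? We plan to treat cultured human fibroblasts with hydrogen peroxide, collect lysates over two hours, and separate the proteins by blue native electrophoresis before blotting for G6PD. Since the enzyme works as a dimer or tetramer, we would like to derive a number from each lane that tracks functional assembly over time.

Most people would first divide dimer signal by monomer signal and call a rise activation. To see what that assumes, consider how a band forms.

Its intensity depends on how much of a species was present, how much survived extraction and electrophoresis, and how well the antibody detects it. Roughly, dimer signal = abundance × survival × detection, summed over every kind of dimer. None of those terms requires catalysis.

The distinction matters for purified human G6PD made in E. coli. On partially native SDS gels, about 70% of wild type travels as monomer, whereas certain severe variants with little activity leave more protein in the slowest of three dimer-region bands. The ratio therefore rewards defective enzyme. Whether fibroblast lysates on blue native gels behave similarly is unknown, and even the purified result varies among laboratories. The number must be calibrated against function.

1. Hold purified wild type and a known Class I variant at 850 nM in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C.
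2. Add Laemmli buffer without SDS or reductant, load immediately on an SDS gel without boiling, and immunoblot.
3. Calculate each band's share as its signal divided by total G6PD signal in the lane. Over three or more repeats, check whether the variant has more slow dimer and less monomer, and assay the same preparations for activity.
4. Repeat the comparison on your blue native gels, using lysates of cells expressing each control.
5. At every stress time point, score each resolved band separately and measure G6PD activity per amount of G6PD protein.

If the lysate controls reproduce the pattern, follow up any rise in slow dimer as a possible defect. Otherwise, assign the bands no functional meaning. In either case, report activation in these fibroblasts only when the activity measurement rises.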